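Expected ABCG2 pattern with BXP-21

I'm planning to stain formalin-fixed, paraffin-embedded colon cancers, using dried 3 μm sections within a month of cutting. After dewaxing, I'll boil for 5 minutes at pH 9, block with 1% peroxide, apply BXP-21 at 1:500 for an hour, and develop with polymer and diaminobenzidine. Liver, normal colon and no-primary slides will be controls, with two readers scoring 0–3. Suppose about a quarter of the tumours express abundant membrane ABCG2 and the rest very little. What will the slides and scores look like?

About a quarter of the tumours should show clear brown membrane staining and score 2–3, while the rest should show faint or absent membrane staining and score 0–1. Positive tumours may have outlined cells or strongly stained gland borders, with some variation across a section. The readers should agree well on high versus low cases, with most disagreements falling between neighbouring scores.

Liver should show a fine canalicular pattern, and normal colon should stain along the apical surface of the epithelium. Some small vessels may stain even in negative tumours. The no-primary slides should be essentially free of DAB signal. Only tumour cell membranes should count towards the score, so leave out vessels and diffuse cytoplasmic colour.

This pattern follows because BXP-21 recognises ABCG2 in paraffin sections, alkaline heat retrieval exposes the fixed antigen, peroxide suppresses endogenous peroxidase, and polymer detection gives good sensitivity without background from endogenous biotin.

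Cut sections can lose antigenicity in storage, but to change this result the loss would have to make an abundant protein look nearly absent. Deterioration on that scale generally takes many months, or storage in warm, humid conditions. In dry sections used within a month, any fading should be slight compared with the gap between these groups, so the slides should show the true split of roughly one high tumour to three low ones.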